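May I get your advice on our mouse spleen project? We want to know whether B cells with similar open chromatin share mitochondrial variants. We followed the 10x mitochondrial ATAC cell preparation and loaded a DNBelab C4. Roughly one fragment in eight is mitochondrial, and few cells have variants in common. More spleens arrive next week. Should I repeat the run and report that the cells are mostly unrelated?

That report could mistake missed variants for absent clones. Your preparation uses formaldehyde, which recovers mitochondrial DNA poorly on C4, possibly because crosslinks interfere with PCR in the droplets.

Next week, fix washed whole cells in 1 mL of ice-cold absolute methanol for 10 minutes on ice, then rinse in cold PBS, permeabilize and tagment. Expect roughly half the fragments to be mitochondrial, with stronger transcription start site enrichment. Support for this swap is still slim, so confirm the gain on one spleen before judging relatedness.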